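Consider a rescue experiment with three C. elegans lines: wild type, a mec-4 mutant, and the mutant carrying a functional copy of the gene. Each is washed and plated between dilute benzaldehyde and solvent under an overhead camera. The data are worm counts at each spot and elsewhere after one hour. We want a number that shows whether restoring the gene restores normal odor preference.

Suppose odorant is applied at time zero, and a strain starts crawling at time d. By scoring time T, it has sampled the gradient from d to T. Wild type starts almost immediately, but washing leaves mec-4 worms clumped for roughly 15 minutes. Meanwhile, the odorant evaporates and spreads.

Of N worms, let a fraction f reach either spot, and let a fraction p of those choose odor. The expected counts are O = Nfp and C = Nf(1 − p). Therefore:

(O − C)/N = f(2p − 1)

(O − C)/(O + C) = 2p − 1

The second index removes f, which penalizes slow strains. However, p still depends on the gradient encountered. Neither dropping worms at the origin nor increasing T gives late starters the fresh gradient, so a transgene that merely stopped clumping could appear to change olfaction. Every line must be moving before time zero, which gives this procedure.

1. Place rinsed worms centrally on unseeded 9 cm plates without odorant or azide, and remove excess liquid.
2. Wait 15 minutes and verify separation. If any line needs longer, extend the wait for all three.
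3. Apply 1 µL of diluted odorant and 1 µL of solvent on opposite sides.
4. Five minutes later, add 1 µL of 1 M sodium azide to each spot. Azide present from the beginning could capture worms before any odor exists.
5. Hold all plates at 18–22°C for the same period, longer than 2 hours.
6. Count paralyzed worms in equal areas around the spots, and compute (O − C)/(O + C).

Report f too, because few arrivals make the index unreliable. Test several dilutions, and verify that solvent-only plates score near zero.

The bias is inferred and has not been measured. The timings reflect experience with one allele, and the azide delay may not be optimal. Use the camera to check when your own lines separate.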